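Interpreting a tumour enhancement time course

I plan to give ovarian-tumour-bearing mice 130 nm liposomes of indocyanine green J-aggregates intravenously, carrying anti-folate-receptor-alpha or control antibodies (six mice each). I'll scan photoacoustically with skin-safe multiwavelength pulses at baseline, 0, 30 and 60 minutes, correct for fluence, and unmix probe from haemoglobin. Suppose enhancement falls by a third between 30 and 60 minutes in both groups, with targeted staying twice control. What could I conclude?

A fall shared by both groups raises the possibility that the laser is bleaching the dye or breaking up its aggregates. For that to explain the result, one imaging session would have to remove about a third of the signal. That is unlikely here. You scan only three times after injection, at skin-safe fluence that weakens further with depth. J-aggregates also shed absorbed energy very quickly as heat, which makes them much more photostable than free indocyanine green. Any small loss would affect both groups similarly, since they carry the same dye and receive the same exposure.

The decline is therefore best read as biological. During the first hour, much of the tumour signal from 130 nm liposomes comes from particles still in its vessels, and this falls as the liver and spleen clear them. The control antibody accounts for general effects of putting an antibody on the surface. Because the ratio stays at two, both groups lose the same fraction of their signal, so this interval shows no extra retention advantage for the targeted particles.

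Provided the difference exceeds the scatter among mice, you can conclude that folate receptor targeting doubles early tumour enhancement, and that intact probe in the tumour falls by about a third between 30 and 60 minutes in both groups, consistent with clearance and washout. Of those two times, 30 minutes gives more signal with the same targeting advantage.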